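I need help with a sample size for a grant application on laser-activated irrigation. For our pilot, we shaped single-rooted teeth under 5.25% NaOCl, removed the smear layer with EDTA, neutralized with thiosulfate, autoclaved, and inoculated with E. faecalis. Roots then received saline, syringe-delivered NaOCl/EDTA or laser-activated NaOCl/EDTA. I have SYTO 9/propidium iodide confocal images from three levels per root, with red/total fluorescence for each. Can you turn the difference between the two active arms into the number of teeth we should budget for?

Your teeth met hypochlorite before they ever met bacteria. NaOCl breaks down collagen, and with EDTA it can leave even sterile dentin staining red, brightest at the canal and dimmer farther out. That looks like killing, and thiosulfate does not repair it. All your arms may carry this signal, with more added by treatment. If activation increases erosion, you could be powering the grant to detect dentin damage. I would repeat the pilot as follows.

1. Exclude NaOCl from all preparation. Shape under saline, sonically activate 17% EDTA for the minimum time that opens the tubules, and finish with ultrapure water.
2. Include untreated roots, both inoculated and sterile, and send additional sterile roots through each full protocol. Match microscope settings, depths and levels. A properly prepared saline arm has no hypochlorite damage, so it cannot reveal how far red/total exaggerates killing. The artifact has been described by only one group, mostly qualitatively, so you need your own estimate.
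3. At high power, separate bacteria in tubules from stained matrix and tubule outlines. Verify that sterile roots yield next to no killing. Failing that, declare the fluorescence confounded and base the grant on culture counts, which are unaffected.
4. Trace the dead-bacteria zone in coronal, middle and apical sections and deduct the lumen. Trace green colonization likewise in infected controls. Area is preferable to depth because sclerosis limits penetration mesiodistally.
5. Split each section into 16 equal sectors. Record the proportion of evaluable sectors holding green bacteria within the irrigant's reach.
6. Fit treatment, level and sclerosis grade with a random tooth intercept, logging skewed areas and treating sector counts as beta-binomial. Compare arms level by level.
7. Simulate experiments from those models using the new variances and the smallest worthwhile difference. Increase the number of teeth until you reach your target power.

Present area and survivors together in the application, and label both exploratory.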